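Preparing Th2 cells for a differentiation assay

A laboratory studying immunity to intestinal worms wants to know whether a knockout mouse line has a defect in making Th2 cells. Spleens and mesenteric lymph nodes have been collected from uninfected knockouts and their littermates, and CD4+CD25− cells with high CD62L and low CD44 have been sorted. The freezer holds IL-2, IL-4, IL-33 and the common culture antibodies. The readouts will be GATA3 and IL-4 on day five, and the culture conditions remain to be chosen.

Use standard Th2 polarization, with anti-CD3/CD28, IL-4 and anti-IFN-γ.

This recipe is a poor choice when Th2 cells have already been primed by helminth infection and the aim is an ST2+, tissue-resident-like population. Such cells acquire that phenotype in IL-2 plus IL-33 alone, and anti-CD3/CD28 reduces the frequency and number that do so. Here, however, the donors are uninfected and the sorted cells are naive. They need T cell receptor stimulation to differentiate and would barely respond to IL-2 plus IL-33.

The amounts below are common starting points.

1. Coat a 24-well plate with anti-CD3 at 2 µg/mL in PBS overnight at 4°C. Wash the wells with PBS just before use, without letting them dry.
2. Suspend the cells at 0.5 million/mL in RPMI 1640 with 10% FBS, 2 mM glutamine, 100 U/mL penicillin/streptomycin and 50 µM 2-mercaptoethanol.
3. Add 2 µg/mL anti-CD28, 20 ng/mL mouse IL-4, 10 µg/mL anti-IFN-γ and 100 U/mL human IL-2. Plate 1 mL per well, keeping each mouse separate.
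4. Prepare nonpolarized controls from each mouse with anti-CD3/CD28 and IL-2 only.
5. Incubate at 37°C in 5% carbon dioxide. On day three, move the cells to uncoated wells and feed them with fresh medium containing their respective cytokines. Split any crowded wells.
6. On day five, count live cells and stain one portion for GATA3. Restimulate another with PMA/ionomycin for four hours in the presence of brefeldin A, then stain for IL-4.

Compare the genotypes by both the percentage and the absolute number of Th2 cells, treating each mouse as one replicate. The counts help distinguish poor differentiation from poor growth or survival. Low ST2 expression is normal after a single round of polarization and does not mean that the assay has failed.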